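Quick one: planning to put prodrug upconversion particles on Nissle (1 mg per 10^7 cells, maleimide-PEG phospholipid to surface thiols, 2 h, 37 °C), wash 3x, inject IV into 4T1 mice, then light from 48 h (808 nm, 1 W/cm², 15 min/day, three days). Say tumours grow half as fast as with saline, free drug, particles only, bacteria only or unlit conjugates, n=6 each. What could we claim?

You could claim that the illuminated conjugate treatment roughly halves 4T1 tumour growth rate, needs light to do so, and outperforms free drug or either component alone. That assumes the difference holds statistically with each mouse as one replicate, and that all groups except the unlit conjugates get the same laser schedule, which covers any effect of laser warming.

I did wonder whether the particles would stay attached in blood, since maleimide adducts can exchange with serum thiols and PEG lipids can transfer to lipoproteins. To defeat delivery, though, most would have to come off before the bacteria reached the tumour. Injected bacteria largely leave the circulation within roughly minutes to an hour, whereas maleimide exchange and loss of long-chain PEG lipids generally take hours to days. Particles that detach after arrival are already in the tumour, where the light can still release their drug.

Early loss would also make the conjugates behave more like the separate components, shrinking their advantage. It wouldn't create the benefit you're describing, and whatever loss occurs is already reflected in your growth curves.

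So I'd report it as light-dependent inhibition of 4T1 growth by the intravenously administered conjugate, by about 50% after three daily 15-minute exposures starting at 48 hours, and show the individual curves and confidence interval for the six mice per group.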